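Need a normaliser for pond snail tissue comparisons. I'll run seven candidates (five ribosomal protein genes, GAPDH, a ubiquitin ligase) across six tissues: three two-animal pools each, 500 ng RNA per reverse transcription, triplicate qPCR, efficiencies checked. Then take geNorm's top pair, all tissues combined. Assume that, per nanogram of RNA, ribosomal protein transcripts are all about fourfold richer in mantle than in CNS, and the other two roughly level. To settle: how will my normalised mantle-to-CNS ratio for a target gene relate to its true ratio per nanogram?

geNorm scores each gene by how constant its ratio to the other candidates remains, then repeatedly discards the worst. Genes that rise and fall together therefore look stable. The five ribosomal protein genes agree with one another and form the majority, so GAPDH and the ligase will probably be discarded, leaving a ribosomal pair with a reassuring M value.

The choice of algorithm really matters here. Ranking by the standard deviation of raw Cq at equal RNA input would expose the two-cycle ribosomal shift and favour the level genes. NormFinder would not be a dependable rescue, because it also judges genes against the panel's overall behaviour.

With a ribosomal pair, the normalisation factor will be about fourfold higher in mantle, so the normalised mantle-to-CNS ratio will be about a quarter of the true ratio per nanogram. An unchanged target will appear fourfold lower in mantle, and one truly fourfold enriched will appear level. For this comparison, use the geometric mean of GAPDH and the ligase, checking their raw Cq values before extending them to the other tissues.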